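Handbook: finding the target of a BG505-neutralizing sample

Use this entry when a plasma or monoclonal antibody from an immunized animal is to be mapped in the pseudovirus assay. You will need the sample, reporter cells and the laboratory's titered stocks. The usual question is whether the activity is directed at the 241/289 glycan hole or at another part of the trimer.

1. Plan for more than P291S. This 289 knock-in wipes out neutralization by some guinea pig C3/V4 antibodies, so sensitivity to it cannot prove hole binding.

2. Set out the parent, S241N, P291S, T465N and the mutants at 339, 363, 392, 357–360 and 396 in separate wells. Each of the last five abolishes activity of the known guinea pig C3/V4 lineage, whereas hole antibodies withstand most of them.

3. Titrate in duplicate alongside VRC01. Examine any mutant that moves VRC01 potency substantially, since its general sensitivity may have changed.

4. Score a plasma titer under 50% of the parental value as a loss. This cutoff and panel are starting choices that still await validation.

5. Read all the losses before naming a site. Sensitivity to S241N and P291S with little effect from C3/V4 changes points to the hole. A requirement for glycans 339/392 points to guinea pig-type C3/V4. Some mouse C3/V4/V5 antibodies barely use these glycans, so tolerance does not rule that region out.

6. Write "C3-region" for loss at 357–360 or 396 alone, because C3/465 antibodies suffer too. Added T465N loss, with both hole knock-ins largely tolerated, tentatively favors C3/465. Never use T465N by itself, as it also impairs some macaque V1 and gp120/gp41 interface antibodies.

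7. Flag plasma as possibly mixed if it loses against S241N as well as P291S, N339A and the 357–360 mutant. It may contain several specificities.

8. If a P291S-sensitive sample is running low, keep only the parent, three knock-ins, N339A and the 357–360 mutant. Withhold a hole call unless S241N reduces activity and both C3 changes spare it.

9. Confirm hole candidates by negative-stain electron microscopy, because S241N blocks some fusion-peptide antibodies too.

10. Record the assignment with its supporting profile. Where nothing but P291S reduces activity, enter "P291S-sensitive, epitope unresolved".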